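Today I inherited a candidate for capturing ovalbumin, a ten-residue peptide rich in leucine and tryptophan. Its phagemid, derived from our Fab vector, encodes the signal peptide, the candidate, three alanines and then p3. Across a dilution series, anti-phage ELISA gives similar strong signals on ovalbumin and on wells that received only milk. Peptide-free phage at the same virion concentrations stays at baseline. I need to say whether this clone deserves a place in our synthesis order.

A phage ELISA reports on the whole displayed fusion, including whatever joins the peptide to p3. That matters when a short hydrophobic peptide sits ahead of the 25 or so residues of tags and spacers common in antibody vectors. The two together can stick to blocked wells while control phage stay clean, and I would retest such a clone on a minimal spacer before judging it.

This construct, though, already joins the peptide to p3 through just three alanines. There is no long linker to remove, so I can read the plate in the ordinary way. The background depends on the peptide, and nothing here shows a preference for ovalbumin. Since the curves agree across the dilutions, saturation is unlikely to be hiding one.

I'll run one routine plate with milk and an unrelated blocker, each with and without ovalbumin, plus bare plastic, keeping peptide-free phage alongside. An anti-ovalbumin antibody will confirm the coating. Signal that follows milk would suggest a milk component, while signal everywhere would suggest plastic binding or general stickiness. Unless clear target preference appears, the clone stays off the order.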